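A test can come back negative simply because something stood between the two things that had to meet.

In fixed rat brain, the blood vessels most tightly wrapped by support cells often stain poorly for collagen IV, a protein of the vessel wall. The wrapping possibly keeps the staining antibody out, so that stretches of vessel vanish from the picture.

In culture, cells separated by a fine-pored membrane can seem unable to pass fat to one another, although liquid taken from the donors transfers it. The pores may hold back large carriers. In both cases, an apparent absence may be an obstructed route.

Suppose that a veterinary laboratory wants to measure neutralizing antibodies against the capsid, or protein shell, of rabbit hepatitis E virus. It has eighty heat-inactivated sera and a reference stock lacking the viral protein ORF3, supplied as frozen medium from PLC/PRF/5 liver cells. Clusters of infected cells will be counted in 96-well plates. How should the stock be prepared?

Here too the result depends on a meeting, and anything covering the target will make a good reagent look inactive. The serum corresponds to the stain, and the capsid to the collagen. The possible obstacle is a membrane that the virus borrows as it leaves the cell. If that is present, rabbits with antibodies could be reported as having none.

ORF3 normally arranges this wrapping, but losing it does not guarantee naked virus. PLC/PRF/5 cells release an ORF3-null genotype 3c strain at nearly normal RNA levels, still enveloped. For rabbit virus this is only a suspicion, though an easy one to test, because this obstacle dissolves.

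Treat a portion with 1% sodium deoxycholate, a detergent, for 2 hours at 37°C, then recover the virus on a 50 kDa ultrafilter. Try known positive and negative sera on treated and mock-treated portions. If dose-dependent neutralization appears only after treatment, use stripped virus for all eighty sera.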